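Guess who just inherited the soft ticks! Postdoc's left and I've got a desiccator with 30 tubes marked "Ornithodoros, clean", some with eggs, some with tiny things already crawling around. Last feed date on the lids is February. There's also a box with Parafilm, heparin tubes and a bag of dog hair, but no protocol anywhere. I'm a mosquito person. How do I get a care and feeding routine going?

Sort out humidity first, since older soft ticks can fast for many months. Put saturated sodium chloride slurry below the tubes (75% humidity) and keep them dark at 25 to 28 °C, with fine mesh caps.

That box suggests membrane feeding, with dog hair as the attractant. Ask the postdoc for the species, blood source and whether "clean" means tested uninfected. O. moubata larvae moult without feeding, whereas other species' larvae feed for minutes or days.

- Start with a tube of crawlers one to two weeks after emergence, as they have the smallest reserves. Leave eggs alone.
- Use your mosquito feeder with thinly stretched Parafilm, a pinch of hair and fresh heparinised cattle, sheep or pig blood at 37 °C.
- Allow an hour or two in darkness, checking for leaks, which trap small ticks.
- Move fed ticks onto filter paper to absorb their coxal fluid, then into dated tubes.
- Feed nymphs two to three weeks after moulting, and adults every two to three months, with the sexes together.

If they refuse, retry in a week with thinner film. O. tholozani larvae seem too small for membranes, so immerse them overnight at 35 °C, 14 to 32 days after hatching, five per microtube in 100 µL of heparinised cattle blood. Rinse three times in PBS, dry and house singly. For other species that refuse, this is unproven, so check survival and moulting in a few tubes first. Larvae that feed for days may need an established tick lab's help.

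Wear gloves and work over a white tray edged with double-sided tape, because even clean ticks have nasty bites.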